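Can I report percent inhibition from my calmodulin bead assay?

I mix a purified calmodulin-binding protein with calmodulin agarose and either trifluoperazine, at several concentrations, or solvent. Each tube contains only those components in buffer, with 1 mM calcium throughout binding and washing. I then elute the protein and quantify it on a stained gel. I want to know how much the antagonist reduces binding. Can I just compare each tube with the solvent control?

Yes, that comparison answers your question.

It becomes unreliable in stimulated cells when the stimulus itself breaks up the complex. EGF, for instance, drives calmodulin off overexpressed KSR1, and an antagonist that blocks this event can leave more complex than vehicle does. There you must establish the effect of the stimulus first, then test the drug in both resting and stimulated cells.

Your tubes hold purified components at constant calcium. They have no stimulus or signaling machinery to trigger release, so the solvent tube is the proper baseline. Go ahead with the standard analysis.

1. Include plain agarose to measure nonspecific sticking. A separate tube with 1 mM EGTA in place of calcium will show whether binding is calcium dependent.
2. Use equal amounts of beads, protein and solvent in every tube. Incubate long enough that extra time no longer changes recovery.
3. Wash all tubes quickly and identically, since bound protein can be lost during washing. Elute in equal volumes and keep the bands within the linear range of the stain.
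4. Subtract the plain agarose signal from each measurement. Then calculate percent inhibition as 100 × (1 − corrected drug signal / corrected solvent signal).
5. Repeat the series independently at least three times and plot inhibition against log concentration. Fit a half-maximal concentration only if your range covers both plateaus.
6. Check a tube without beads at the highest drug concentration for precipitated protein, which could pellet with the agarose and distort the curve.

A band that fades as the dose rises can be read in the usual way, as reduced binding. Report the bead and protein amounts alongside the curve, because the half-maximal concentration depends on assay conditions and is not itself a dissociation constant. Your conclusion will apply to the purified pair, and any claim about cells would need its own experiment.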